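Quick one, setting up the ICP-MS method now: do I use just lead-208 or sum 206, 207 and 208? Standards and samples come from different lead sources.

Sum 206, 207 and 208. Lead's isotopic composition varies with its source, so using 208 alone can bias results by a few percent, and occasionally more. The three together account for about 98.6% of ordinary lead, so summing removes nearly all of that error. Leave out 204, which contributes little and overlaps with mercury.

1. Acquire all three masses, using about 0.1 to 0.3 seconds per mass and three replicates as a starting point.

2. Add the signals before calibration, and treat blanks, standards and samples identically. In most software, you can enter a correction equation on 208 that adds the 206 and 207 counts. Check whether the method template already does this, so you don't count them twice. Don't add three separately calibrated concentrations, as that would roughly triple your result.

3. Use bismuth-209 as the internal standard, at around 10 µg/L. If your samples could contain bismuth, use iridium-193 or lutetium-175 instead.

4. Match the acid in standards and samples, usually 2% nitric. A blank and standards from 0.1 to 50 µg/L suit most trace work. Rinse for about a minute between samples, and run a blank after the top standard to check carryover.

5. Verify the calibration with a standard from an independent source, and repeat a check standard and blank every ten samples or so. Agreement within 10% is a common acceptance limit.

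Using 208 alone is fine when standards and samples share the same lead, such as in recovery experiments spiked from your calibration stock. Even then, keep the individual isotope counts in the export so that you can reprocess the run later.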